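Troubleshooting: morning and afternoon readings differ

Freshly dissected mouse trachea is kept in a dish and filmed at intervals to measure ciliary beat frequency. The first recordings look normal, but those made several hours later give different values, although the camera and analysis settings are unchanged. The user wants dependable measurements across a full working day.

**If beating slows or stops, check potassium and glucose first.** Plain saline fails within hours, and potassium alone protects for only about two. Switching to Dulbecco's phosphate-buffered saline still permits slowing. Make up 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, and hold fresh tissue at 37–37.5 °C without added CO₂. Frequency is then sustained for up to twelve hours. Calcium, magnesium and buffer can be omitted unless the experiment requires extracellular calcium or fixed pH.

**If beating speeds up, allow for it.** An increase of about a third is expected with glucose, and serum-supplemented medium drifts upward too. Read every treatment against time-matched untreated tissue from the same animal.

**If few cells beat, look for cold exposure.** Avoid chilled saline during dissection and long refrigeration afterward. Surviving cells may show normal frequency, so count them and track beads.

This remedy rests on sparse evidence about frequency alone. Confirm flow, viability and pH over a complete session, and do not assume it suits human tissue or cultures.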